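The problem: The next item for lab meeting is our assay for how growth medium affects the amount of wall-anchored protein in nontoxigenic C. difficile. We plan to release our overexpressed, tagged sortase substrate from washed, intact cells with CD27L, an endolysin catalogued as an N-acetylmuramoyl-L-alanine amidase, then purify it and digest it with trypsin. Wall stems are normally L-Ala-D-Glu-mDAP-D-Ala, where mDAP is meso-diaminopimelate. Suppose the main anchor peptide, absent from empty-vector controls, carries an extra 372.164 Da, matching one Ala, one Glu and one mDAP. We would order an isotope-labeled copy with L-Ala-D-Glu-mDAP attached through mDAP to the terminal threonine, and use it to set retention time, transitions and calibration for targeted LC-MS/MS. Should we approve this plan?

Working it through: Let's see whether the chemistry leads to that structure. An amidase cuts between MurNAc and L-Ala, leaving the stem on the protein, and sortase should join threonine to the free amine of mDAP. Ala, Glu and mDAP residues add up to 372.164, so the composition fits. Absence from empty-vector controls argues against an unrelated peptide, and the washed, intact cells make a cytoplasmic source less likely.

The mass gives no order, though, and the stem has two alanines. L-Ala-D-Glu-mDAP requires amidase cleavage plus loss of D-Ala. D-Glu-mDAP-D-Ala has exactly the same formula and requires just one cut, between L-Ala and D-Glu, in the normal tetrapeptide. Carboxypeptidase trimming could produce the first, but a simple amidase acting on normal stems should mainly leave about 443.20 Da. So our main product is one alanine short of what the annotation predicts.

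How firm is that annotation? As far as I know, CD27L has an amidase-type zinc fold, which favors it, but a fold does not establish the bond cleaved. A host endopeptidase could also act during release. Either route could give the second isomer, and I consider that a serious possibility, though the mass cannot settle it.

Would the wrong standard matter? It would share the precursor composition and many fragments from the protein portion, so it could look convincing. Yet it could elute elsewhere and fragment with different efficiencies. We might schedule acquisition around the wrong time, or quantify a minor isomer and mistake changes in stem trimming for an effect of medium on anchoring.

We can distinguish them with the digest we already plan to make. In high-resolution MS/MS, with MS3 if needed, an ion that loses Glu while retaining Ala on the threonine-linked mDAP supports Glu-mDAP-Ala. In the proposed structure, Glu connects Ala to mDAP, so it should not leave alone, and we would expect an Ala-Glu fragment or loss instead.

I would hold the order, establish the alanine's position from the native peptide's fragments, and then buy the labeled isomer that matches.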